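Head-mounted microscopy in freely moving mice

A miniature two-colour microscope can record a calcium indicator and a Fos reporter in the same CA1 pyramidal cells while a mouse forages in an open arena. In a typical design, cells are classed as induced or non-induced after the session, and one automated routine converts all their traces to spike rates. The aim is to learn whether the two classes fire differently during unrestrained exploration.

Each spike yields a smaller calcium transient in Fos-induced CA1 pyramidal cells than in non-induced cells, at least in slices, despite similar time courses and intrinsic electrophysiology. A common routine therefore probably underestimates their firing, whichever microscope is used. Read equal rates as suggesting additional spikes or a different pattern in induced cells. Because support comes from a single reporter line, verify the effect by imaging patched cells firing known spike numbers. Given near-linear responses, divide the arena's induced-to-non-induced ratio of integrated ΔF/F per second by the corresponding ratio of integrated signal per spike.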